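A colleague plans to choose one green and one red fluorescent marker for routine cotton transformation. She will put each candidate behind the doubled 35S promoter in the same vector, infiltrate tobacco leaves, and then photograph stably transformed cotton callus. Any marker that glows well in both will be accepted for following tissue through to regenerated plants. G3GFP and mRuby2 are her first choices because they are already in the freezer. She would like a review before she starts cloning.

She should change her starting choices to sfGFP or Clover for green and tdTomato or mCherry for red. G3GFP would pass both of her tests, yet it is pale in somatic embryos four months after transformation, when sfGFP and Clover are still bright. mRuby2 starts rather weak in callus and is barely detectable in embryos. These qualitative rankings are established for YZ1 with pK7WG2.0 and doubled 35S, so in another cultivar she should follow several lines through differentiation before committing.

Since the same promoter gives bright embryos with other reporters, it is not generally inactive there. The fading might come from the variant or from silencing in particular lines. She should keep several independent lines of every construct.

Her tobacco assay can stay as confirmation that each construct makes a fluorescent product. To approve an untested green or red variant, however, she needs these steps:

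1. Grow about ten independent fluorescent lines of it beside ten of a recommended reporter of that color, with matching vector and promoter.
2. Image every line as callus and again as stage-matched four-month embryos, using fixed settings that avoid saturation.
3. Subtract empty-vector background, and divide candidate brightness by reference brightness at each stage.
4. Switch reporters if that ratio drops in nearly all lines. If just some lines fade, retain the bright ones.
5. If the embryos stay bright, keep the candidate and confirm it in the target organs. If both reporters fade throughout, troubleshoot expression and imaging first.

In the resulting plants and their offspring, sfGFP and Clover remain visible, although they dim in older, chlorophyll-rich tissue, so she should photograph young organs. Of the reds, tdTomato is brighter but twice the size of mCherry, which may matter in a fusion. For her simple markers, she should clone sfGFP and tdTomato.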